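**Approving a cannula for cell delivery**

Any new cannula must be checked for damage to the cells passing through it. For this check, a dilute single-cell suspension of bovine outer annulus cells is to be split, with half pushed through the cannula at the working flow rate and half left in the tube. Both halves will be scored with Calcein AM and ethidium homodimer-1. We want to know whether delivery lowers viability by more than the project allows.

1. Use the ordinary direct stain. Collagenase pretreatment belongs to work on pieces of bovine disc, where direct staining misses most live outer annulus cells and makes healthy tissue look dead. Here the cells are suspended singly, so neither surrounding matrix nor an outer layer of cells stands between them and the dye.
2. Add both dyes to each half in serum-free medium, at our usual concentrations for suspensions, and incubate in the dark. Serum contains esterases that cleave Calcein AM outside the cells.
3. Mix gently and load a counting chamber, since cells settle during incubation. Image both halves at the same settings so that the counts are comparable.
4. Work out 100 × green/(green + red) for each half. Living cells in suspension label readily, so a mostly red sample is a mostly dead one.
5. Subtract the viability of the delivered half from that of the untouched half. Take the difference as cannula damage, and approve the cannula when it falls within the project's limit.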